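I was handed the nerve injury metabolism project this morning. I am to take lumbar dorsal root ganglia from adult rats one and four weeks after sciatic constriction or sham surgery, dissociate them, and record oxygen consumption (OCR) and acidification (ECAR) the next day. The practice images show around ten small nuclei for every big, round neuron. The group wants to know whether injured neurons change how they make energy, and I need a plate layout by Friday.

A small minority of neurons can generate nearly all the ECAR and OCR in these overnight cultures, probably through sheer size. My instinct would be to credit glycolytic glia with half the acid and purify, but that could sacrifice large neurons for no benefit. The evidence is slim, though, and injury activates glia, so I need a direct check in injured and sham animals at both times.

I'll clear myelin by spinning through 15% BSA, then take up the pellet in medium with 10% serum and cytosine arabinoside. I'll leave the plastic uncoated, because I need the neurons to stick poorly while everything else grips.

The essential addition to my layout is a set of sister wells that I flush several times with medium shortly after plating. That should carry off most neurons. I'll stain a practice plate to settle when and how often to flush.

The next day, flushed and untouched wells go through the same run and injections. Then I'll fix them and count DAPI and NeuN in the measured area. I can't trust a low reading unless lots of small cells stayed behind.

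With background removed, my non-neuronal fraction is (flushed rate per non-neuronal cell × non-neuronal cells in untouched wells) / untouched rate. I want it for basal and stimulated OCR, and again for ECAR. Stray neurons will push it up. I also have to remember that satellite glia may leave with the neurons, and that glia left alone may act differently.

If the fraction can't plausibly account for the injury effect, I keep the cultures mixed. If it can, I enrich or label the results as mixed.

Finally, I'll process each injured rat alongside a sham on one plate and analyze paired rates per nucleus. Neuronal percentages must be comparable, since slipping from 10% to 8% could alone look like a 20% metabolic loss.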